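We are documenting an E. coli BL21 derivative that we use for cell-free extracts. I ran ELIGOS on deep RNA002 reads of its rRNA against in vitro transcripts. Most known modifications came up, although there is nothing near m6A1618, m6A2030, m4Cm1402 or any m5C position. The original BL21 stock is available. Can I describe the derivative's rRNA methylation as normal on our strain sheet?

Hold off, because A2030 needs explaining. This workflow ordinarily sees that site in wild type, so its disappearance suggests reduced RlmJ methylation. Your other five sites, including m6A1618, are ordinarily invisible and should be entered as undetermined. Dismissing both m6A sites together would hide the difference. Not every lab finds the same pattern, so run your original stock identically and see which positions it gives. If it shows A2030, check whether the derivative's error rate there has dropped towards the transcript's, sequence rlmJ with its promoter, and confirm by SELECT.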